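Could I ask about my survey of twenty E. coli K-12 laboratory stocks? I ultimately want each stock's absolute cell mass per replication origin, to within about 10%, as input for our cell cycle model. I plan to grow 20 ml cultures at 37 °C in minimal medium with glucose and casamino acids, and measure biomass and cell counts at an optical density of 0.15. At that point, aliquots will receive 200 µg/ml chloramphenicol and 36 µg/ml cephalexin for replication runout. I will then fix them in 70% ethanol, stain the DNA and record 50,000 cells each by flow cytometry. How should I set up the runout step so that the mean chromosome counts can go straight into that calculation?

Your chromosome counts will equal origins per cell at sampling only if initiation and division stop promptly and existing forks finish.

Counting 50,000 cells makes sampling error negligible, ethanol fixation preserves DNA content, and an optical density of 0.15 is suitable after sufficient exponential growth. Cephalexin at your dose should stop most division, though cells already finishing constriction may escape. Incomplete runout generally shows up as smeared peaks.

The less visible problem is initiation after drug addition. Chloramphenicol blocks the protein synthesis needed to prepare for initiation, but cells already prepared may still fire their origins. Rifampicin also blocks the transcription needed at initiation itself, although its entry takes time. Results differ between labs on whether chloramphenicol actually allows more residual initiation than rifampicin. Extra rounds that finish would give clean integer peaks, so a good histogram cannot exclude them.

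That could matter at your tolerance. For an illustrative 30-minute doubling time, a five-minute delay inflates origins by 2^(5/30), or about 1.12, making mass per origin 1/1.12, or about 0.89, of its true value. A shared bias might cancel when ranking stocks, but remains in absolute values, and the delay could vary between stocks.

I would therefore replace chloramphenicol with rifampicin at about 300 µg/ml, added with the cephalexin at the moment you sample biomass and cell counts, and shake at 37 °C for about four hours before fixing. I expect resolved peaks and less residual initiation in most stocks, but am only moderately confident that uncorrected means will meet 10% in all twenty.

Before using them directly, check a few stocks, including the fastest and slowest growers, against a drug-free estimate. Sequencing rapidly harvested exponential cells gives origin abundance relative to average genome coverage, which, multiplied by calibrated genome equivalents per untreated cell, gives origins per cell. Use the runout means unchanged only if the two agree well within your tolerance.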